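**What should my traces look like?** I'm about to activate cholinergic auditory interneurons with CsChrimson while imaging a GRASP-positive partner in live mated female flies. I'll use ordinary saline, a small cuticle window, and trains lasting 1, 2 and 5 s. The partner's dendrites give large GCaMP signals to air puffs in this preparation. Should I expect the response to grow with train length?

**Best answer:** A sick cell or poor indicator is the usual fear, but the air-puff signals dispose of both.

Less obvious is that you control only one of the pathways converging on this cell. When others are free to oppose it, real excitation may never reach the level of detection. Your interneurons must compete with the female's own inhibitory circuits, so you might see graded responses, or you might see nothing at any duration and mistake a working contact for a GRASP artefact.

Anatomy can't tell you which, because inhibition in the intact fly brain can silence a connection across several stimulus patterns. If the traces are flat, add 150-300 µM picrotoxin with 50 µM CGP54626, wait 15 minutes, and repeat the trains on the same dendrites without washing out. Expect spontaneous transients too, whether or not the cells are connected. Give mated females raised without retinal the same drugs, and trust only light-locked rises that they don't show.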